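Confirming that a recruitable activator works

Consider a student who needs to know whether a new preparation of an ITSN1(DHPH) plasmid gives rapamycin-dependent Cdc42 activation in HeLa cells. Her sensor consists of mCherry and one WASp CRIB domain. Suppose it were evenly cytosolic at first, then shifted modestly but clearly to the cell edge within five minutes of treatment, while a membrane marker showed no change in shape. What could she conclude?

The straightforward reading is correct. Membrane binding before stimulation arises in this system when a sensor carries two WASp CRIB domains back to back. Hers carries one, a format that begins in the cytosol and moves outward when Cdc42 is activated. A modest shift is normal for it and is enough to answer her question, while the steady marker excludes a change of shape. She should record the depletion as 100 × (1 − after/before), using background-corrected cytosolic values, and conclude that the activator works.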